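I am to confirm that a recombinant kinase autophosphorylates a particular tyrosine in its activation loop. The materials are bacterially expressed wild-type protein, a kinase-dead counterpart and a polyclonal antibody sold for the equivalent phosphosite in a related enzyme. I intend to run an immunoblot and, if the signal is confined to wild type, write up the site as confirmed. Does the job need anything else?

My only negative control removes every autophosphorylation site at once. It can tie the signal to kinase activity, but cannot locate it. That matters because the phospho-HIPK2 (Tyr361) antibody, used for Tyr321 of DYRK1A, still detects truncated rat DYRK1A-Y321F from bacteria, despite a clean kinase-dead lane. Whether this carries over to my kinase and antibody is unsettled, so I cannot take specificity for granted.

Why would a protein without the site react? Probably the antibody binds other autophosphorylated tyrosines. The mutation might itself redirect phosphate to them, though, leaving the wild-type band almost entirely on target. My decision does not depend on the explanation, because either way two lanes cannot identify a residue.

I will make the tyrosine-to-phenylalanine mutant in the same host and load it equally beside the other two. Signal above the dead protein means I treat the antibody as not site-specific. A lost signal counts only if the mutant still autophosphorylates elsewhere, since the substitution can weaken the kinase. Unless it passes that check, my write-up will say "tyrosine autophosphorylation".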